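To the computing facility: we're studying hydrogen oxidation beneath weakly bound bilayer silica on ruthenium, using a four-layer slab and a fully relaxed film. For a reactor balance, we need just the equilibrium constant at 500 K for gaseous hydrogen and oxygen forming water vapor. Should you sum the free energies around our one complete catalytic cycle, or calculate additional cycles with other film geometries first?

A mobile cover of uncertain position often makes a single pathway unreliable, because intermediate and transition state energies depend on where it is allowed to sit. With this film, a barrier can differ by about 0.7 eV between sliding and pinned treatments, probably owing to ring alignment. A rate prediction would need both.

For that uncertainty to reach your answer, though, a surface energy must survive in the final sum. A complete cycle returns the metal and film to their starting state, so every such term cancels, leaving only the gas molecules. Other film geometries would give the same constant.

We'll use your existing cycle. We'll add its standard free energy changes at 500 K, from gaseous reactants to gaseous water, and return K = exp(−ΔG°/RT).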